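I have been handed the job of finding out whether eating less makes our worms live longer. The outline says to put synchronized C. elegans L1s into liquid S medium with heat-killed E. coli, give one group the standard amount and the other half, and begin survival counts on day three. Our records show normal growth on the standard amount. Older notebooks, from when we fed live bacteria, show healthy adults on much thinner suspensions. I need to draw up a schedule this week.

What catches my eye is that the food is heat-killed and the cut starts at L1. I might expect half rations to cost a day of growth, but the larvae could enter dauer and fail to mature altogether. Heating probably destroys nutrients they need. Live food may tolerate dilution of thirtyfold or so while heated food can fail at twofold, so the old notebooks cannot reassure me. Good growth at standard only tells me that the minimum is met.

My first move is to ask whether restricting adults answers our question. I think it does. I will therefore raise everyone on the proven ration, wash them as young adults, and only then split them between full and half food. I will hold heating temperature, heating time, storage and worm density constant, since each could move the threshold. If we end up rearing on live bacteria, I must check for live carryover.

If the project really requires restriction from L1, the schedule waits for a pilot:

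1. I will test our actual batch at 200, 100, 75, 50 and 25 percent of standard, beside matched live cultures that isolate the effect of heating.
2. I will record the fraction that are adults every day for about a week.
3. I will look for thin, dark larvae that do not pump, and confirm dauers in a sample by survival in 1 percent SDS.
4. I will accept only rations on which nearly all mature, because following a few escapers would bias the cohort. If half fails, I can dilute less, raise the baseline or return to adult restriction.

Either way, I will confirm adulthood in each group before counting survival and retest every new batch. The evidence for the twofold figure is thin, so only the pilot can locate our own limit.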